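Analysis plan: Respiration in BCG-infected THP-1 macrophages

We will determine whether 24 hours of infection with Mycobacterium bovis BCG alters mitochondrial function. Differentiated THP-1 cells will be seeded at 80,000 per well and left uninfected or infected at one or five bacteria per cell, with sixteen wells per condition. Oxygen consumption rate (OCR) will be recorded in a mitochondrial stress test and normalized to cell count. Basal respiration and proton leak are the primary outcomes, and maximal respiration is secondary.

Conventionally, each well's OCR after rotenone/antimycin A is subtracted as background, but prior FCCP can inflate this reading in heavily infected macrophages. Both primary outcomes would then be underestimated, possibly to below zero.

Eight wells per condition will therefore receive oligomycin, vehicle and rotenone/antimycin A. The other eight, on the same plate and schedule, will receive FCCP as their second injection. Non-mitochondrial OCR (NM) will be the mean post-inhibitor minimum of each condition's FCCP-free wells. It will not be pooled across conditions, because infection itself can raise it.

Basal respiration will equal last baseline OCR minus NM. Proton leak will equal minimum post-oligomycin OCR minus NM.

We will verify that the arms overlap before the second injection and that leak falls between zero and basal respiration. Negative values will not be zeroed or dropped. Because support for this correction is limited, we will show both arms' final rates. Maximal respiration, for which the correction is unvalidated, will be reported as the FCCP peak minus each background in turn, noting any change in conclusion.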